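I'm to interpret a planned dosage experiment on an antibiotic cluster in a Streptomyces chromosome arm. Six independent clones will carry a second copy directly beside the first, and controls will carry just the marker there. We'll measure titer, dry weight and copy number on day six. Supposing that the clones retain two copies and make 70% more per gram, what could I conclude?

Heavier growth is the first explanation people will offer, but output per gram already allows for it.

I'm comparing an addition with its absence, so could something that comes with it be earning the credit? With ΦC31 integration, that something is a new chromosomal neighbourhood. One copy moved there can perform as well as two, although labs get mixed results, and I would check such a strain against a single relocated copy.

But that explanation needs a move, and our duplicate will sit next to the original. Tandem amplification keeps essentially the native context, and the controls cover the marker. I'll compare the clones' distribution with the controls as usual. If the increase is consistent, I'll conclude that dosage was limiting production under these conditions.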